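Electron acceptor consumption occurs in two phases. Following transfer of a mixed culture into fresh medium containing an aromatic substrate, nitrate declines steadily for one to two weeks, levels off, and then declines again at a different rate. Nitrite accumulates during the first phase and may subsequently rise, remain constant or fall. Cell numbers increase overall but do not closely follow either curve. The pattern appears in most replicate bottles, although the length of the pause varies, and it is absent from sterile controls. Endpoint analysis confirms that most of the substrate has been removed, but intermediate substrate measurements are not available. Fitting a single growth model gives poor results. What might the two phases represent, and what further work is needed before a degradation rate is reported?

Most likely, the first phase is growth on readily available carbon, and the second is degradation of the aromatic after a lag. Nitrate data alone cannot establish this, and there are three explanations worth testing.

1. Background carbon is used first. Inoculum carryover, stored reserves, yeast extract, a stock solvent or possibly even the vitamins could support fast growers, especially after a heavy dilution. The variable pause reflects the time a small degrader population needs to build up, and total counts track poorly because most cells may not be degraders. Inoculated bottles without substrate would reproduce the first phase. Washing the inoculum and removing the extra carbon should shrink it.
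2. Nitrite interrupts degradation. The culture may switch to reducing nitrite, or be inhibited by it. Substrate loss would begin early, and nitrate use would resume as nitrite falls, so this fits best in bottles where it does fall. Feeding nitrate in 1 to 2 mM portions should shorten the pause.
3. The substrate is converted in stages. Early substrate loss would be accompanied by an intermediate that peaks during the pause and is then consumed, possibly by another population. Each step would need its own rate.

Run at least four replicate bottles alongside substrate-free, vitamin-free and sterile controls. Measure substrate, nitrate, nitrite and cells two or three times weekly, aiming for at least five points in each phase. Keep samples for metabolite analysis and community profiling. The quickest check is simply to measure substrate during the pause, using stored samples if any exist.

Plot nitrite formed against nitrate consumed for each bottle. A drop below a one-for-one slope may mark the start of degradation, so check whether substrate loss begins there. Do not convert nitrite into substrate consumed, since background activity inflates early estimates and further reduction of nitrite deflates later ones.

Construct an electron balance after subtracting the substrate-free control, allowing two electrons per nitrate reduced to nitrite, five per nitrate reduced to nitrogen gas, and some diversion into biomass.

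Calculate the rate from measured substrate loss, corrected for abiotic and sampling losses. Fit each bottle separately and report the lag separately, because averaging staggered curves distorts both. If the phases remain entangled, refeed an active culture and measure its initial rate. Until then, report only percentage removal over the incubation period.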